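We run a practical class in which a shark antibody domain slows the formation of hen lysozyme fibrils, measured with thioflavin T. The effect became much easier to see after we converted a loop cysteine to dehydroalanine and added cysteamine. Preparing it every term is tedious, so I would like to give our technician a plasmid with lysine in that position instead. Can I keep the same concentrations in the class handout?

Do not count on those concentrations, because lysine may lose the improvement altogether. Your chemistry produces both D and L residues and may reshape the loop, whereas expression gives only L. Such failures are sparsely documented, so check directly. Prepare matching dilutions of the original domain, the cysteamine product, the lysine mutant and mutant subjected to your usual reactions, which tests the treatment itself. Assay them together, with and without seeds. Hand over the plasmid only if the mutant's curves match the product's throughout. Until then, keep preparing the modified protein for class.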